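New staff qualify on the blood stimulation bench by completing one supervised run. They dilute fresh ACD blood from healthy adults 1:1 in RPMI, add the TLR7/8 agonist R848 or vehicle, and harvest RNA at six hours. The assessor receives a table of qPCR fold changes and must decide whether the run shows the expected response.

The response of whole blood depends on an agonist's chemistry as well as its receptor. In six-hour ACD cultures, the oligonucleotides CpG-C and ORN-8L can give mainly IL-1/NF-κB transcription without the interferon they induce in PBMCs. This run uses R848, a small molecule that, like R837, induces interferon in such blood. Assess it in the usual way.

1. Expect both interferon and inflammatory genes to rise, because R848 drives both programs.
2. Compare each stimulated well with the same donor's vehicle well, because baselines differ between people.
3. Record the percentage of IFIT1, ISG15, MX1, and RSAD2 induced at least twofold. Do the same separately for IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA, so that one program cannot hide the other.
4. Investigate flat interferon genes as a possible fault. Repeat with fresh R848 and an IFN-α well, which tests whether the blood can respond.
5. Pilot any future switch to an oligonucleotide in matched blood and PBMCs, because results with those reagents are inconsistent between labs.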